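Dear student,

When an assay borrows a cell's own equipment, damage to that equipment can pass for a biological answer. Senescent cells are usually stained through a lysosomal enzyme. A week after brief exposure to bafilomycin, they can remain enlarged and keep their arrest markers yet barely stain, probably because the enzyme is still disrupted. They seem to have vanished. Keep them in mind as we turn to your project.

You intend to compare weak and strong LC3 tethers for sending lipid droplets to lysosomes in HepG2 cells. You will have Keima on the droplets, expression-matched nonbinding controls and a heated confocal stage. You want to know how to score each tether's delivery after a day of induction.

Your reporter also needs help from the organelle being treated, and less help means less signal. Keima depends on acid as that stain depends on its enzyme, and your counterpart to bafilomycin is the cargo. Heavy lipid loading probably weakens acidification, so your better tether could lose the most signal and be discarded.

Allow for an undercount that is worst where induction is strongest. A pH 4.5 clamp cannot exclude it, since it only proves that Keima responds when given acid. For each tether and control, count droplets enclosed by tagged LAMP1 in three dimensions, and find what fraction pass your Keima cutoff. If they pass scarcely more often than free droplets, rank by enclosure. Your cargo may also leave by exocytosis, which no intracellular marker captures, so measure surface LAMP1 and triglyceride in cells and serum-free medium after about six hours.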